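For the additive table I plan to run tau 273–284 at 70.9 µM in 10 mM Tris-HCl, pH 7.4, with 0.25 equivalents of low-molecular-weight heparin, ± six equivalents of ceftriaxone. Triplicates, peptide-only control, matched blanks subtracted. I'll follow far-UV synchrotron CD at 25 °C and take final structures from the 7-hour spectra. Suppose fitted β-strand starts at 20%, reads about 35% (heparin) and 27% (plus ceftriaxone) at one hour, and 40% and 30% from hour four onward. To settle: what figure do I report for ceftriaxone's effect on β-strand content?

I picture the lysine-rich peptide meeting heparin, which offsets its charge and gathers the chains together. Within an hour it has made three quarters of its eventual gain in β-strand, and by hour four it has settled. With ceftriaxone it makes 70% of a smaller gain in the first hour and settles on the same schedule.

Could I simply be catching the treated peptide partway to the same destination? It would need another ten points to catch up, yet it gains nothing between hours four and seven. A merely slower reaction should still be climbing and closing the gap. Rearrangement over days remains possible, but that would not undo a comparison of seven-hour plateaus.

I also wonder whether the peptide gets a fair reading while surrounded by about 425 µM of a chiral, UV-absorbing drug. The matched blank removes the free drug's signal, and in a short cell of around 0.2 mm I would estimate only a few tenths of an absorbance unit from it. Binding could alter the drug's CD somewhat, but nothing here suggests a residual large enough to mimic half of the heparin response.

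I would report that ceftriaxone lowers fitted β-strand content by about 10 percentage points, from 40% to 30%, at seven hours, with both conditions stable from hour four. That is a 25% relative reduction, or half of the heparin-induced rise above the 20% starting value, but the table entry should be −10 percentage points versus heparin alone.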